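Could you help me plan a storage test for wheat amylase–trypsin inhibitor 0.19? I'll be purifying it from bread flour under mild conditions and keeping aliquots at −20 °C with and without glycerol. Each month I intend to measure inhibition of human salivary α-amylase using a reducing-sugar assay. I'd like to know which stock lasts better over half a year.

Record a day-zero dilution curve against your salivary amylase, then choose a dose giving about half inhibition for the monthly comparisons. Missing starting activity is a problem with certain recombinant preparations, such as 0.19 from Pichia SuperMan5 or CM3 from 293T cells. Yours comes from flour, and native 0.19 is a well-established inhibitor of this enzyme, so there is no reason to seek another target. Use glycerol-matched blanks, replicate aliquots and the usual heat-damaged control. Express each month's activity relative to day zero, and adopt the condition that retains more.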